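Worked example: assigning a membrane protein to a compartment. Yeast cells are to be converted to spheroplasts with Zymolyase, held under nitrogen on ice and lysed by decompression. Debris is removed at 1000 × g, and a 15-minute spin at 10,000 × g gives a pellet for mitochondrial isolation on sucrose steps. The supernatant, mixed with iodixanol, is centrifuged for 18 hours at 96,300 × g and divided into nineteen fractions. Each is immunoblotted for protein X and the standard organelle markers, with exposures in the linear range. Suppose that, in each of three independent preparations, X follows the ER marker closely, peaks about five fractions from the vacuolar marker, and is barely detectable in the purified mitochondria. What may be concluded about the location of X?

Let's start with the resolution we have. Five fractions out of nineteen is about a quarter of the gradient, against a rough collection error of one fraction. Eighteen hours at nearly 100,000 × g should bring ordinary membrane vesicles close to their buoyant densities, and linear exposures mean saturation isn't flattening the peaks.

Could differences in breakage or gradient formation mislead us? They might shift a peak by a fraction or two between runs. However, we compare X with markers in the same fractions, so those shifts affect the reference too. An accident of preparation would have to keep X with the ER and away from the vacuole three times, which is unlikely.

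We should also ask what the 10,000 × g spin removes. Large ER sheets can pellet there, possibly taking half or more of the ER, so the gradient samples only part of it. That loss would not make the remaining X track the ER marker, and its near absence from purified mitochondria argues against a substantial pool there. Blotting equivalent portions of the pellets and supernatant would be needed only to put a percentage on its distribution.

We can conclude that X reproducibly cofractionates with the ER and is most likely predominantly an ER protein, with no evidence of a major vacuolar or mitochondrial pool. The Golgi and plasma membrane are likewise disfavoured to the extent that their markers separate from it on these blots. Small pools elsewhere remain possible, but the ER assignment is sound.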